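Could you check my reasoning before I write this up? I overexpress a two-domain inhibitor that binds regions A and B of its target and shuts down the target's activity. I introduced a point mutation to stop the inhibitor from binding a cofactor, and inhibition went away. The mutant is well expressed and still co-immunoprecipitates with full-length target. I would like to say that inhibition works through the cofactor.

A single surviving contact can sustain a pull-down, so your mutant may have lost its hold on A or B without the blot changing. Using the exact inhibitor constructs from your activity assay, compare wild type and mutant against full-length target, target lacking A, and target lacking B. Confirm that wild type binds each. If the mutant does too, your cofactor interpretation is supported. If it misses one, report that the cofactor, that contact, or both may be required. Until then, say only that inhibition depends on the mutated residue.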